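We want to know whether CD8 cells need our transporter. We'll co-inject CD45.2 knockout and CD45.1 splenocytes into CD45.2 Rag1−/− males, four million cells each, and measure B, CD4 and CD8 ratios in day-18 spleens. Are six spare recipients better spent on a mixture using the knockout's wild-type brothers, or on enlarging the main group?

That depends on whether your yardstick is neutral. A line adopted because it is easy to track can have unrelated traits that distort a comparison. Cell biologists face this with protein-production cells, which can pass a faulty receptor as healthy, possibly through unusually good folding.

Your yardstick is the CD45.1 donor. Its CD8 cells can beat wild-type CD45.2 cells two- to tenfold in these hosts, though CD4 and B cells show no skew. The reason is unknown, and a larger group could simply make you surer of a false transporter requirement.

Use the brothers, because without them you can't assign a CD8 deficit to the gene, however even the other lineages are. Keep competitor, dose and harvest identical, convert each CD8 ratio to a log2 change from input, and report the difference between groups with its confidence interval.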